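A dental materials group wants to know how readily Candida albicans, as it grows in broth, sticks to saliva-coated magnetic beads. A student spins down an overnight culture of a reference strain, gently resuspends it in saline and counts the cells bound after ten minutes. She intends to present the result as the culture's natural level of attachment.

Question 1: Why might her count be too high?

Answer: Candida's Als adhesins respond to force. In baker's yeast displaying Als5p, merely pelleting and resuspending once can almost double binding.

Question 2: What should she do instead?

Answer: She should grow cells in buffered medium and pipette them slowly, straight into the assay, without spinning, washing or vortexing.

Question 3: Could she ever use saline?

Answer: Yes, provided the same transfer, rehearsed with the culture's own medium, matches never-centrifuged cells. Vortexing activates C. albicans, but the size of any pelleting effect there needs her own check.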